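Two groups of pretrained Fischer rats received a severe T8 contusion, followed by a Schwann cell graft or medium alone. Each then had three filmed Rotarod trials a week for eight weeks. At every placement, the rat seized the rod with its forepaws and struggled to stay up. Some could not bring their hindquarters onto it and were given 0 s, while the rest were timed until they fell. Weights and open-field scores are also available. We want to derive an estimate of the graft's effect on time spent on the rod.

Begin with how a recorded time arises. Let X be the latency a rat achieves when it tries, with mean m and standard deviation s. X can be zero if the animal cannot support itself. Let A equal 1 when it tries and 0 when it declines. A sheet that gives zero for any failure to stay on records Y = AX.

If rats decline with probability p, independently of ability, then E[Y] = (1 − p)m and E[Y²] = (1 − p)(s² + m²). Subtracting the squared mean gives:

Var(Y) = (1 − p)s² + p(1 − p)m².

Trouble therefore arises when injured rats let go without effort or jump off, as even trained animals can. Their zeros pull down the mean and introduce variation unrelated to motor capacity.

Here, every rat grasped and struggled at every placement. Thus p = 0, Y = X, and the mean and variance reduce to m and s². The zeros measure real inability, and the ordinary analysis is right.

1. Keep all trials, including the zeros. Removing them would exclude the worst impairment and exaggerate recovery.
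2. Average the three trials for each rat in each week.
3. Calculate weekly group means and subtract control from graft to estimate the effect.
4. For a single prespecified week, use the standard error √(s₁²/n₁ + s₂²/n₂), where s₁ and s₂ are the standard deviations of the rat averages and n₁ and n₂ count rats. If zeros make the distribution very skewed, bootstrap whole animals for the confidence interval.
5. For the time course, fit a repeated-measures model with group, week and their interaction, and inspect the residuals.
6. Present the result beside the open-field scores, and compare any late decline with body weight.

State in the methods that all trials were attempted. No trial needs recoding or treating as missing.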